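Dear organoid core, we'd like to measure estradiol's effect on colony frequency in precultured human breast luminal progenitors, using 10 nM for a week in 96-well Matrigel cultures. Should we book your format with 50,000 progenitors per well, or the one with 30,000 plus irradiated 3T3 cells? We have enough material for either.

Your second format gives the controls an intervention of their own. If that moves the readout as the treatment does, a real response looks small. Studies of induced detachment have this problem when their control, a quiet nature video, also leaves viewers feeling detached.

Fibroblasts can similarly boost progenitor frequency in vehicle wells, probably hiding most of what would otherwise be a doubling with estradiol.

Please book the first format, where the cells are dense enough to persist unsupported. Other labs' results are mixed, so send input cells too, and check that vehicle cultures stay near their frequency. Reserve gels for PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps day seven. PGR usually responds, but we wouldn't abandon a culture over flat PGR and TFF1 alone.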